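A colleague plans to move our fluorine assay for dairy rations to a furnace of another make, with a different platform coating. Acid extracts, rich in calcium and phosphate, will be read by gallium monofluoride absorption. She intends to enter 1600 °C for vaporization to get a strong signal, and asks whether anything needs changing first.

Gallium monofluoride absorption peaks near 1200 °C on zirconium-coated platforms with palladium–zirconium modifier, so 1600 °C gains nothing there. In simple 0.1 mg/L fluoride solutions, it also enlarges phosphate's upward bias and makes 200 mg/L calcium, harmless at 1300 °C, cut recovery by about a fifth.

Her furnace may differ. She should compare replicate recoveries at both temperatures against acid-matched standards at each, adding calcium and phosphate separately at her extracts' levels. Cooler vaporization is a partial fix, so her starting method should combine about 1300 °C with dilution toward 0.1 mg/L fluoride and standard addition.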